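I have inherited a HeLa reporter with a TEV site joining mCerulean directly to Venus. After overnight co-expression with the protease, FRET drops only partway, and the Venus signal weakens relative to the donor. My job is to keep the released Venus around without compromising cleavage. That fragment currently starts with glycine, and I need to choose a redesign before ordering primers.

Most people would swap that P1′ glycine for stabilizing methionine, which TEV tolerates in vitro. But my leftover FRET suggests uncut reporter, probably because folded Venus obstructs the site. With cleavage already slow, methionine could nearly abolish it. I will keep glycine and insert about ten charged spacer residues before Venus, which should improve cutting and preserve the fragment. The evidence covers few reporters, so I will check that a modest protease dose brings corrected FRET near zero and leaves the calibrated donor-to-acceptor ratio near one.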